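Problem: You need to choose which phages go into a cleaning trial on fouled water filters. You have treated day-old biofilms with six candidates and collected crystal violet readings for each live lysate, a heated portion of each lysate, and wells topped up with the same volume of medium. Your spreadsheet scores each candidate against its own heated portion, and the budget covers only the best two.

Solution: Rescore before choosing. Heated lysate can itself build biofilm, so a candidate may rank first simply because its reference wells were inflated most. Within each experiment, use blank-corrected means to calculate percent removal as 100 × (medium − live) / medium, and rank on that. Score every heated portion against medium too, as a treatment of its own. Reports of this effect are mixed, so check heated/medium for each lysate. An original score is trustworthy only where that ratio is near one.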